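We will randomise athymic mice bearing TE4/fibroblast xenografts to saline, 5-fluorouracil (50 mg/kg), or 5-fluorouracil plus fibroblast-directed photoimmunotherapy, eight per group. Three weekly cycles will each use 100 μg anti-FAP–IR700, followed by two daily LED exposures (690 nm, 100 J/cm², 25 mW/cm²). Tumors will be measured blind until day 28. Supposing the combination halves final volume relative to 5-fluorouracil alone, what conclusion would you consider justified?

The two treated groups share 5-fluorouracil, but differ in conjugate, illumination and the associated handling. Each exposure lasts about 67 minutes, so those extras deserve consideration.

Light alone might heat the tumour or enhance chemotherapy. However, 25 mW/cm² is a low irradiance that should cause little warming, and 690 nm light is weakly absorbed by tissue without a photosensitiser. It would need to produce sustained growth inhibition to explain a halving, which is unlikely. Repeated restraint or anaesthesia is also unlikely to contribute that much if body temperature and weight are maintained. Activation of IR700 is the far more plausible cause.

The remaining risk is reading the benefit as chemosensitisation. Without a photoimmunotherapy-only group, an independent effect of stromal damage would look the same as an improved response to the drug.

The justified conclusion is that adding FAP-directed photoimmunotherapy improves tumour control over 5-fluorouracil alone in this model, halving day-28 volume, most plausibly through killing FAP-expressing fibroblasts. That comparison stands as designed. A further claim of synergy or reversal of resistance would require the photoimmunotherapy-only arm.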